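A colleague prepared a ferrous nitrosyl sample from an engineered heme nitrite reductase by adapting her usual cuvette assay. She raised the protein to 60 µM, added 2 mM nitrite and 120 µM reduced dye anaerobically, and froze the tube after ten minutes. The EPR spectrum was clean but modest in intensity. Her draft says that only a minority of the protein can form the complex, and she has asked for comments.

Scaling up the assay and freezing promptly is the natural first attempt, but it can leave perfectly competent protein unoccupied. The cuvette holds enough reductant to replace every NO that dissociates. Two equivalents soon run low, and occupancy may stall at half or less. Early freezing compounds the shortfall, since an altered active site can need more than an hour, apparently because reduction depends on slow detachment of the proximal ligand.

She should repeat the preparation with surplus NO to oppose dissociation. After a 30-minute reduction at pH 7, she should freeze a control and bring the rest to about 1.8 mM diethylamine NONOate, using an anaerobic 20 mM stock at pH 11 or above. That portion should stay capped for 60 minutes before anaerobic freezing.

Both tubes should be integrated against Cu-EDTA near 100 K at nonsaturating power, correcting for dilution. A much larger signal of similar shape would overturn her conclusion. These times may not suit every protein, so she should confirm optically that the heme has stopped changing.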